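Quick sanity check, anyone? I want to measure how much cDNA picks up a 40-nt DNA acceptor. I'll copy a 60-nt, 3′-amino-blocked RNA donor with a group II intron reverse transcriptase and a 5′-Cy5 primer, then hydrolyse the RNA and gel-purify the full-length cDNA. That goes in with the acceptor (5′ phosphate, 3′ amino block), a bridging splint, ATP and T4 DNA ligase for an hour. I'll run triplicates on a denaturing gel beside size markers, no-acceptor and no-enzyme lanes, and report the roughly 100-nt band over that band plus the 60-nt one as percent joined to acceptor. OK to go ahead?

The Cy5 enters on the primer, so only the primer and its extension products will be counted. During copying, some molecules will stall, and a group II intron enzyme can also switch onto another template to make longer products. Would either reach the final ratio? Unused primer, substantially truncated cDNA and copies of two donors are removed by purifying the full-length band. The acceptor is absent at this stage, so it cannot be acquired by template switching.

The enzyme may also add a few untemplated nucleotides, and those molecules could be cut out with the 60-mer. They may ligate poorly against a splint designed for the exact end. That is a risk to yield, but they really are unjoined cDNA and belong in the denominator. The result describes this cDNA preparation, so a low value would not by itself indicate poor ligase activity.

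Hydrolysis then removes the RNA that would compete with the splint. Alkali can damage Cy5, and purification loses material, but both happen before the molecules divide into joined and unjoined pools, so they reduce signal without appreciably biasing the fraction.

What else could the cDNA become once ligase is added? It cannot circularise or join another cDNA, because the dye occupies its 5′ end. It cannot collect several acceptors, because the acceptor's 3′ end is blocked, which also prevents acceptor circles and chains. Adenylylated acceptor may accumulate, but it is unlabelled. Any unexpected joining to the splint would appear in the no-acceptor lane.

On the final gel, denaturation separates the splint from the cDNA, and the no-enzyme lane would expose any persistent complex mimicking product. The 60-nt and 100-nt species resolve easily, and each carries one dye, so their intensities need no length correction. A small mobility shift from Cy5 will not confuse bands so far apart.

The labelled cDNA therefore has essentially two destinations, and your ratio counts both. Go ahead as written, reporting it as the percentage joined in one hour.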